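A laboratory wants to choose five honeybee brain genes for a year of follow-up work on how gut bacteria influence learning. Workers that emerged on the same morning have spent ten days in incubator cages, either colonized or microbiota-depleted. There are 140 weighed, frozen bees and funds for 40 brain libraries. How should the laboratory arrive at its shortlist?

Classify every bee by cuticular hydrocarbons before choosing brains. Caged agemates become nurse-like or forager-like by day 8, so a gene's group mean equals nurse baseline + treatment effect + forager fraction × state effect. Subtracting groups gives:

Observed difference = treatment effect + difference in forager fractions × state effect.

State can involve tenfold more genes than microbiota, so chance imbalance could fill the shortlist. Cluster hydrocarbon profiles alongside hive nurses and foragers, corroborate with weights and hypopharyngeal glands, and equalize the fractions. If treatment itself shifts state, sample randomly and rank genes both with and without adjustment.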